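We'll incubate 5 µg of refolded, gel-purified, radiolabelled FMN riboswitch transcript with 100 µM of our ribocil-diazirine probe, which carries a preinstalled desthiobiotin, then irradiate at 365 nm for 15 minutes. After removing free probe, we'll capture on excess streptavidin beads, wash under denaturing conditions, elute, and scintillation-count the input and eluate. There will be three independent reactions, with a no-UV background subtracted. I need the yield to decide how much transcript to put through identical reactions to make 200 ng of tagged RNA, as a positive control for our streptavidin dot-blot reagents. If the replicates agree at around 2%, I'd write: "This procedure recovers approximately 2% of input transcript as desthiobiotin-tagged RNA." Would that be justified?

The sentence claims a recovery, so I need to know whether eluate counts represent tagged RNA and whether the figure will carry over to the preparation.

I'll start with scale. Assuming roughly 150 nucleotides, 5 µg is about 100 pmol, and 2% is 2 pmol, or 100 ng. That should be easy to count with ordinary radiolabelling. A low yield is also plausible, since water quenches much of an activated diazirine.

Could untagged RNA reach the eluate? Ribocil binds tightly, so noncovalently held probe could pull down transcript, but denaturing washes should unfold the pocket. Any surviving binding, along with RNA sticking to the beads, also appears in the no-UV background. That subtraction would miss stickiness caused by irradiation itself, but RNA barely absorbs at 365 nm, so direct photodamage is a poor route to appreciable capture. Gel purification removes free radiolabel, so the input counts should represent transcript.

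At 100 µM, some probe may crosslink outside the binding pocket. That would matter for a claim about specific binding, but the sentence makes none, and streptavidin recognises desthiobiotin wherever it is attached. Multiple tags don't inflate the yield either, because I'm counting the RNA's radioactivity.

What about losses? Free probe could compete for streptavidin, but it is removed and the beads are in excess. Harsh washes could strip some tagged RNA, and elution may be incomplete. Both would make 2% an underestimate of crosslinking, yet both properly belong in a figure for what the procedure recovers. The preparation will suffer the same losses, and repeating identical reactions avoids changing the concentrations or light exposure.

Finally, if elution uses biotin, could it spoil the blot? Free biotin should wash off the membrane before streptavidin is added, while the immobilised RNA stays.

None of this changes the reading. If the replicates agree at around 2%, the sentence is justified as written. I'd go ahead as planned, expecting 200 ng to take about 10 µg of transcript, or two identical reactions.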